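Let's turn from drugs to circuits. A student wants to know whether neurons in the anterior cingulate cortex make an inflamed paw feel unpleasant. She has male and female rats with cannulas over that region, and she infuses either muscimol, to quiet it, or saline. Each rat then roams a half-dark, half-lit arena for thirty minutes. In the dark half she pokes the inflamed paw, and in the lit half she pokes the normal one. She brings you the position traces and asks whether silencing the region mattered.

You might compare average time in light between infusions. But what if the saline females never learned to escape? Silencing would have nothing to undo in them, and the combined effect would shrink by roughly half. She might even announce a circuit that only males use. In mice, this task can fail in females while working in males, and the totals needn't give it away. The evidence is slight, and we can't assume rats are the same, so she has to look.

First, have her draw one line per rat, showing percent time in light in each of six five-minute blocks, with panels for sex and infusion. Don't accumulate the percentages, because each point then largely repeats the previous one. Second, subtract block one from block six. That is the rat's shift. Third, fit a repeated-measures mixed model with infusion, sex, block and their interactions. Take a sex-by-block interaction as a warning, but take little comfort from its absence with few rats.

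Now for the step I most want you to remember. Take the saline males alone, and then the saline females alone. Do they favor the dark overall? Do they leave it more as time passes? What is the mean shift, how wide is its confidence interval, and how many rats go up? If one sex shows no avoidance, she publishes its traces and says the silencing result is inconclusive there. She combines sexes only when both pass and resemble each other.

Then, where the task worked, she estimates the muscimol-minus-saline difference in shift, with its interval. One significant group and one nonsignificant group do not make a difference. Finally, she checks crossings for sluggishness, knowing they can follow time in light, and withdrawal thresholds, since dulled sensation also reduces escape.

And if the females failed? She keeps them in the project, pilots more frequent poking or prior chamber training alongside sham and unstimulated controls, and uses the pilot's spread to choose her numbers.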